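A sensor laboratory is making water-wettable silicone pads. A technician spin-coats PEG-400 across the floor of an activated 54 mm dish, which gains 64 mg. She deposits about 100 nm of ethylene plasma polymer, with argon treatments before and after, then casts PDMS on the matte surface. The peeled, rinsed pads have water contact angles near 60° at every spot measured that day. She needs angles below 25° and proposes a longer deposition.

A hasty diagnosis would blame excess liquid and send her off to drain dishes, leaving the coating as thin as before. Following how the pad acquires its surface shows what to change.

First, plasma creates a skin on the PEG, which buckles by some 40–100 μm from peak to valley. Its troughs thus extend about half that distance downward, or 20–50 μm.

Second, this skin must carry uncured PDMS. In liquid deeper than roughly 50 μm, it tends to remain open or be lost in casting, probably because the troughs cannot touch the floor. That contact is inferred rather than observed. The remedy in such cases is to flood the dish and drain it inverted until weighing indicates 20–30 μm.

Third, volume is mass divided by density, and depth is volume divided by area. Her floor area is π × 2.7², or 22.9 cm², and PEG-400 has a density of 1.123 g/cm³. Converting centimetres to micrometres gives:

Depth = 10,000 × 0.064/(1.123 × 22.9) ≈ 25 μm.

Her layer is already shallow enough. Any PEG on the walls would only make the true depth smaller.

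Fourth, a lost skin would expose silicone and give angles near 115°. Her matte skin and uniform 60° readings instead fit a coating that transferred but wets only moderately. The pads are fresh, so months of ageing cannot explain it either.

She should therefore go ahead with the longer deposition. Keeping the spin-coating and argon treatments unchanged, she can aim for about 200 nm, where strong wetting is expected. At a steady deposition rate, the new time is the old time multiplied by 200/100, so she should double it and confirm the thickness on a reference wafer. She can then check that the skin is closed, cast, cure, peel and rinse as before, and compare angles at several spots with her 25° requirement.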